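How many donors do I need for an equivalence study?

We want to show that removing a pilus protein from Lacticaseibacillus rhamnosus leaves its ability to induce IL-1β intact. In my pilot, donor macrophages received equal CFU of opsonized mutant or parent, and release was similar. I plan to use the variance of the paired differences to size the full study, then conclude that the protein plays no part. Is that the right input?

A calculation from that pilot could buy you a precise but mistaken claim that the protein does nothing. Macrophages may ingest the mutant more readily, offsetting weaker stimulation by each bacterium. Adding donors cannot remove that bias.

Redo the pilot first, using several inocula of each strain, both opsonized and unopsonized. After a brief spin and 30 minutes of contact, treat for an hour with antibiotics shown to kill both strains. Wash, lyse, and count CFU, checking internalization by two-color staining before and after permeabilization. Use parallel wells for later IL-1β and viable counts.

Plot release against initial intracellular load, and compare the strains where their loads match. Keep the serum conditions separate, since opsonization can itself reduce IL-1β. Avoid simply dividing cytokine by CFU, which assumes a linear response to internal bacteria when external ones may contribute too.

Then choose your equivalence margin and size the study from the variance of within-donor differences at matched loads. Even with equivalent release and similar survival, claim only no detectable contribution at comparable load, because other stimuli could be redundant.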